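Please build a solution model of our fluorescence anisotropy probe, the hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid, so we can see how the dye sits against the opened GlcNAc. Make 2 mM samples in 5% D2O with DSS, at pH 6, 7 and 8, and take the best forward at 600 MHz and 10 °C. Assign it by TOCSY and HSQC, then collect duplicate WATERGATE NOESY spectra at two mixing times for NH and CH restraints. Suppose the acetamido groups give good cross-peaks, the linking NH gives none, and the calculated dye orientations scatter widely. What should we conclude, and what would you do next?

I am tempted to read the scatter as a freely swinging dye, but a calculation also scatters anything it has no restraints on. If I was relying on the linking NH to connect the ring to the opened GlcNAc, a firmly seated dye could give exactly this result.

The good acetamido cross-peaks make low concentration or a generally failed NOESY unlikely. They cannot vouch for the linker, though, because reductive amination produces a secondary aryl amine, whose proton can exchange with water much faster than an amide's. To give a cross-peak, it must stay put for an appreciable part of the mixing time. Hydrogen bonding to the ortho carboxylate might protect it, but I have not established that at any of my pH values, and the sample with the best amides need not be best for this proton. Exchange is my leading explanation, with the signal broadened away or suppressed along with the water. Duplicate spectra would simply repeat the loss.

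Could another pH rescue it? If this amine exchanges by being protonated, each step up in pH should slow the loss, and nothing says that my screen went far enough by stopping at 8. Base will speed amide exchange, but I already have those restraints, and the reduced sugar has no reducing end to degrade. Where both protons remain usable is something I cannot calculate. The little experimental evidence I have for this probe indicates that the window lies a little above pH 9, where the opened GlcNAc amide still gives restraints. It may move with temperature and buffer, and a short titration would locate it.

I conclude that the dye orientation is undetermined and that the scatter does not establish disorder. I will take one sample from pH 8 to about 10 in small steps at 10 °C, following both linker NH signals in one-dimensional spectra. I will repeat the NOESY where the weaker is best and recalculate, provided the carbon and CH proton shifts still match those at pH 6.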